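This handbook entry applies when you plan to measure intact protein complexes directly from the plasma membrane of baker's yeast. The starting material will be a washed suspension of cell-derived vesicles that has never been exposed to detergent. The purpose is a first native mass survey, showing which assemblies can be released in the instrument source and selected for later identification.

1. Exchange the vesicles into 500 mM ammonium acetate, because nonvolatile salts obscure protein peaks.
2. Adjust to about 300 μg/mL protein with 5% (v/v) glycerol in that buffer. Omitting glycerol, as is customary, markedly reduces the number of species seen from E. coli vesicles.
3. Run a glycerol-free aliquot once at matching settings, because the gain remains to be demonstrated for eukaryotic membranes.
4. Collect the survey using in-source activation, and keep 5% glycerol as the working condition unless that aliquot shows more species.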